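A cutoff designed for ordinary positives throws away the real ones that are least ordinary.

In screens of bacterial extracts, a protein that selectively binds the messenger pppGpp can narrowly miss the hit threshold, probably because other proteins add background. Follow-up confined to hits never finds it.

In genome analysis, mobile elements sometimes take neighbouring DNA with them. A minimum length for that cargo excludes real pieces only a few bases long. In both fields, nobody examines the rejects.

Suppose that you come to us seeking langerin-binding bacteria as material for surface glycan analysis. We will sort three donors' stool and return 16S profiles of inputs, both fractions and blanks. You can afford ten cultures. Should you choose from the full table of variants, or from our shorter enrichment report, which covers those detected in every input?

The report's entry condition acts like the threshold and the minimum length. It omits binders that only sorting makes visible, so you could lose useful glycans without knowing it.

Take the full table. Keep the usual ranking for well-measured taxa, but add an unscored list of those absent from inputs and recurring in positive fractions. Merely lowering an abundance cutoff won't recover zeros. Demote anything comparably abundant in our blanks or cell-matched negatives. Keep the remaining skin and environmental species, since uncertain origin does not settle binding. Culture from both lists, and begin glycan work only where 20 µg/mL mannan and 10 mM EGTA each inhibit staining.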